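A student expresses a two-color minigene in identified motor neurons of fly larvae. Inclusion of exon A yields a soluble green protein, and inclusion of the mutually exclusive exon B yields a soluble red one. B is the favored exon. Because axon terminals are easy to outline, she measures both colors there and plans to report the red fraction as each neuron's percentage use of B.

Her percentage would treat a local, uncalibrated signal as a property of the whole neuron.

**1. What should she expect in somata?**

B should still lead, but probably by less, because terminals can accentuate the dominant exon's lead even when the reporter diffuses freely. She must therefore compare neurons within one compartment. This behavior is known for only one gene, and its cause is unknown, so she should test in both directions.

**2. How can she calibrate the signal?**

She adds a construct with the opposite color assignment and images it identically. In each compartment, molar B:A is the geometric mean of red/green from the B-red construct and green/red from the B-green construct. This counts accumulated fluorophores, so a native percentage still requires endogenous RNA measurements.

**3. How can she tell whether a shift belongs to the exon?**

Using animals as replicates, she finds D = log2[(terminal B/A)/(soma B/A)] for each construct. Matching signs point to the exon, and opposing signs point to a fluorophore property such as maturation. Contaminating light or background errors can also produce matching signs, so she should label fewer cells and vary her subtraction.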